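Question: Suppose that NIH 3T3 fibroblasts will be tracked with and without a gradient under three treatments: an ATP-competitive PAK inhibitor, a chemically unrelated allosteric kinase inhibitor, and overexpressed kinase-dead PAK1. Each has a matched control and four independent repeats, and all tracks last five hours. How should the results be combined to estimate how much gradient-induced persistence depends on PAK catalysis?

Model answer: Off-target action would be an unlikely explanation for agreement among such different tools. They all, however, create a kinase that is present but inactive. Whenever that state has an activity of its own, every estimate carries the same bias, and averaging cannot remove it.

In fibroblasts, inactive PAK probably serves as a scaffold that pushes PI3K signalling too high. A pooled estimate could thus confidently overstate the contribution of catalysis. As laboratories do not all find this, it must be checked in these cells.

Keep the treatments separate, and measure phospho-AKT over total AKT, cortactin rings and spreading for each. Repeat each treatment and control with PI3K inhibited, starting with 10 µM LY294002 an hour beforehand. Define the response as persistence with gradient minus persistence without. Verify that it survives LY294002 alone, that excess signalling is suppressed and that PAK remains inhibited. Then report each defect with and without LY294002, attributing the rescued portion provisionally to PI3K and counting only the remainder as evidence for a catalytic requirement.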